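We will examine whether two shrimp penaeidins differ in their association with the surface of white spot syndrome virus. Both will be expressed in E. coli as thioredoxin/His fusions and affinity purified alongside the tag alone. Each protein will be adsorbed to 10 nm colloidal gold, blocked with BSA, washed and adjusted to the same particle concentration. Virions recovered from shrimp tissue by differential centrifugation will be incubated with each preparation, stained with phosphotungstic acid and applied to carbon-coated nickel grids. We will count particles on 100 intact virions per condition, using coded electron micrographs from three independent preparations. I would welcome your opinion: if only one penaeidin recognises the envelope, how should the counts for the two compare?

Let's think about what puts a gold particle beside a virion. It can be held by the penaeidin, stick through the gold or tag, or simply settle there as the grid dries.

Stickiness comes first, because bare colloidal gold adsorbs proteins readily. Here, though, we coat it, block it with BSA and match particle concentrations. To hide a real difference, the remaining background would have to approach the specific labelling, whereas we would expect blocked gold to leave only occasional particles. Most usefully, our tag-only conjugate measures that background directly. General stickiness would raise all three counts and would not single out one penaeidin.

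We might also wonder about charge. Penaeidins are cationic, so they could clump the gold or attract it to membranes more than the tag does. Clumping would have to be substantial and selective to imitate recognition, and we would see it as clusters on the surrounding carbon film. That film also shows us how much gold settles by chance. Electrostatic attraction to the envelope would still be surface association, which is what we are asking about, although it would not establish a particular receptor.

Finally, adsorption could bury a binding site. We would need nearly every copy on a particle to be inaccessible to lose the signal, and with several fusion molecules in varied orientations, that is unlikely.

So if only one penaeidin recognises the envelope, we should count clearly more gold particles per intact virion with that one, distributed along the viral outline, and see a larger fraction of virions labelled. The other should sit near the tag-only level, which will probably be low rather than zero. The design supports that comparison as it stands, provided we read the counts as relative surface association rather than as affinities.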